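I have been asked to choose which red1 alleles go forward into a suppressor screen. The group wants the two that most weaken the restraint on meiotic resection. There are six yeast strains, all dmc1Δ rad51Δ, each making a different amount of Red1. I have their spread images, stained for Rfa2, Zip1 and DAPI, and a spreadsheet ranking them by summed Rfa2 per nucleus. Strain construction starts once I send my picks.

Months of screening will rest on this ranking, and it may partly rank aggregation. RPA collects in large clumps where DAPI is weak, more often as Red1 drops. The clumps also appear in rad50S cells, which cannot resect their breaks, so my brightest strains need not have the longest tracts.

I will request rad50S versions of the alleles, stain them in parallel, and use them to fix area and DAPI cutoffs for clumps. Working blind, I will record clump frequency in at least 100 Zip1-positive nuclei per strain. Every nucleus stays in, but I will sum only chromatin signal outside clumps, leaving DAPI holes unfilled, then subtract retained area times background per pixel.

This masking is unvalidated. Unless rad50S falls near baseline and the order survives modest cutoff changes, I will not use the images even for a shortlist.

The final picks will come from hotspot Southerns. I need the fraction of lane signal in bands above the parental fragment, minus its time-zero value, with break levels measured separately. Construction should wait for those blots.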